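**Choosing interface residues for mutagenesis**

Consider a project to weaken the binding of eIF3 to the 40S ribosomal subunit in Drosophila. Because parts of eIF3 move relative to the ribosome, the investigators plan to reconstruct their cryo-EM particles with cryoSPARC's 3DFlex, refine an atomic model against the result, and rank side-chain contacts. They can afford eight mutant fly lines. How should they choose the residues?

A contact list is only as reliable as the detail used to place the side chains. Some 3DFlex maps carry spurious high-resolution correlation, probably from overfitted background noise, which appears in the unmasked half-map Fourier shell correlation (FSC) while the tightly masked curve looks normal.

Before ranking anything, plot both curves to Nyquist for 3DFlex and for a conventional focused refinement of the same particles. If both unmasked curves are clean, work from the better density.

If only 3DFlex shows a late plateau or rise, its map may still be the better guide to mobile subunits. A defensible course, with no promise of a more accurate model, is to low-pass filter it slightly coarser than those subunits' local resolution, well short of the anomaly, and fit known or predicted structures there. Build everything else into the conventional map, and refine the complete model against that map.

In that event, treat contacts seen only in filtered density as candidate patches, and spend the eight lines first on residues whose side chains the conventional map supports.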